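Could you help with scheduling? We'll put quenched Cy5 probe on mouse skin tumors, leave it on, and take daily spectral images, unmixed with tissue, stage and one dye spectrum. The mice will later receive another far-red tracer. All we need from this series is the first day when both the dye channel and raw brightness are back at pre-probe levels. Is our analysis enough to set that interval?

You'll have reacted and unreacted material in one channel, and overlapping contributions get reported under a single name. NMR of fecal extracts suffers from this when a broad underlying signal is counted into a metabolite's peak. In your images, intact probe will glow a little and mostly be labeled as activated dye. Anyone measuring enzyme activity would overestimate it, and should try to separate the two spectra.

That error only matters if the decision depends on which form is shining. Yours doesn't, since either would interfere with the next tracer, and reallocating light between components cannot change when raw brightness returns to baseline. Keep your single dye spectrum, and schedule the tracer for when both readings have come back down in every mouse.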